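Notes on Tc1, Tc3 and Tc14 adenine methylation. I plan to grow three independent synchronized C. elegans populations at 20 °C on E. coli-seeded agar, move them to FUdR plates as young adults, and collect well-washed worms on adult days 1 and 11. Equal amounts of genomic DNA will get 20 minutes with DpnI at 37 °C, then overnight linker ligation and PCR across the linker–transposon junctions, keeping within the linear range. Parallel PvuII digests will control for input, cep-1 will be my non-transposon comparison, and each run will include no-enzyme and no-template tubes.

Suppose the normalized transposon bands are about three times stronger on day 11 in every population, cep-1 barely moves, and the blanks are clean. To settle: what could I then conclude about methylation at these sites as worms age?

DpnI cuts GATC when its adenine is methylated, so the bands report ligatable cuts at particular sites. The question is whether anything else in the handling could triple them.

FUdR exposure increases along with age. The drug inhibits thymidylate synthase and can cause DNA breaks that might accept linkers, but such breaks would also give products in the no-enzyme tubes, provided these undergo ligation. It has no established route to adenine methylation, and adult somatic cells have largely stopped replicating their DNA. A threefold, transposon-selective chemical artefact is therefore unlikely. FUdR and age do both reduce the contribution of germ cells and embryos, which could raise the average if somatic DNA is more methylated. A general shift of that kind should also move cep-1, provided its band is above background, although a transposon-specific tissue difference could still contribute.

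The food also matters, because ordinary E. coli DNA is heavily methylated at GATC and old worms retain gut bacteria despite washing. That could badly distort a bulk methylation measurement, but bacterial DNA lacks these transposon primer targets. Here it would mainly dilute worm DNA or compete for enzyme and linker, tending to weaken the day 11 bands. PvuII normalization accounts for the amount of amplifiable target, including extra transposon copies. Any methylated nucleosides salvaged from food should not strongly favour transposons over cep-1.

The supported conclusion is that adenine methylation at the assayed Tc1, Tc3 and Tc14 GATC sites, measured as DpnI sensitivity, rises roughly threefold between days 1 and 11 in whole worms under these culture conditions, with little change at cep-1. This does not establish the absolute fraction methylated, which could remain tiny, the tissues involved, or any effect on transposition or ageing. An FUdR-free cohort would extend the finding to untreated worms.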